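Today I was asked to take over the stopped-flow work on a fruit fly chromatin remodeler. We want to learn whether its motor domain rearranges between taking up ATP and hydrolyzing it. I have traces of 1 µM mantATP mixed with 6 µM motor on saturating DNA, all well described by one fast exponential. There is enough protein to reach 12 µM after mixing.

These traces arise because the label glows more when bound, so each state contributes its occupancy times its enhancement. A rearrangement may raise the enhancement while prompt cleavage and product escape lower the occupancy. Both effects then share one rate and can sum to nothing. My single exponential therefore cannot exclude a second step.

My priority is an analog whose diphosphate has a Kd far under 12 µM. I will measure mantADP and deac-aminoADP binding to motor-DNA, plot observed rate against nucleotide concentration, and divide intercept by slope, checking the off-rate with an ADP chase. Retention is about [E]/([E] + Kd), so 90% requires roughly 1.3 µM. I will use the better-retained label at full protein concentration, as long as its triphosphate binds quickly and is hydrolyzed.

Should a slow rise appear and match quench-flow cleavage, I still won't know which comes first. For that I need the rise to survive with same-label ATPγS, checked for negligible cleavage.

Dyes can also sense different motions, so a difference between them would not prove masking. I can check whether the amplitude follows predicted retention as I lower the protein.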